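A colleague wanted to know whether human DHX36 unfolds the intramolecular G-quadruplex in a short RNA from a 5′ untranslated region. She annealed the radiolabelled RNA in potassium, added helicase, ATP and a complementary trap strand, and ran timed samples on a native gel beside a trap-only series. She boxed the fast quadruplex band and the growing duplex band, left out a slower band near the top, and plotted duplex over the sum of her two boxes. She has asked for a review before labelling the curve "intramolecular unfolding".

Requantify the gel with every RNA band included, and measure intramolecular unfolding from the loss of the fast band. The slow band may be an intermolecular quadruplex, which gives the same duplex when opened. It could supply all the product while the intramolecular form stays folded. Leaving it out inflates her curve further, and subtracting the control cannot identify the source.

She should first check that the slow band appears without protein and weakens after annealing in lithium. Then, in every lane, she should add the intramolecular (M), duplex (D) and intermolecular (H) signals, plus any other RNA, to get T. She should plot each share over time and calculate U(t) = 1 − m(t)/m(0), where m = M/T.

Her claim holds if m falls across replicates, and falls further than with trap alone. If m stays flat while H drains into D, she should report no detectable intramolecular unfolding and confirm enzyme activity on a two-tetrad quadruplex. Evidence for such selectivity is narrow, so her own bands must decide the matter.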